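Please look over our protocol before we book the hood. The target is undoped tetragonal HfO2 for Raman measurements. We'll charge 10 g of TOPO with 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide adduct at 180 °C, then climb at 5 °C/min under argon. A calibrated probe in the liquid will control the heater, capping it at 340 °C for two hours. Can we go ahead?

Overshoot would be most people's concern, but controlling from a calibrated probe in the liquid deals with that. Your protocol is careful about where the temperature ends, yet leaves the reactants exposed to everything below it. A ceiling cannot protect a product whose character is fixed on the way there.

In this mixture, crystals probably nucleate during the climb from 200 °C and grow preferentially in one direction. Whatever the mechanism, your schedule gives monoclinic rods, so you would be recording spectra of the wrong phase. Speeding up is no dependable fix, as no sufficient ramp rate is known.

Change the order before you run it. Tetragonal dots form when the premixed solids enter TOPO that has already reached 340–390 °C. Blend the powders in a glovebox and keep them sealed while the solvent heats. At 340 °C, pour them in together against flowing argon with vigorous stirring, shielded and vented for the rapid release of flammable, corrosive vapor. Then begin your hold. You needn't fear the hotter end, since addition at 390 °C preserves the phase and slightly reduces the size.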